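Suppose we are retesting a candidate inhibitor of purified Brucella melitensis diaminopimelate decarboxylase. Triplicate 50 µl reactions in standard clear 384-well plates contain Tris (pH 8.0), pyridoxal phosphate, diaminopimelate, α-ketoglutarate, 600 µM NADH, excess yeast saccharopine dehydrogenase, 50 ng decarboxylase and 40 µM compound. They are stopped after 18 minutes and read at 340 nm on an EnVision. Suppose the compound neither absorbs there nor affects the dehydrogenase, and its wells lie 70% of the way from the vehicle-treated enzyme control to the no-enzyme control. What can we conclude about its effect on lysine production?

The obvious reading is that the compound cuts lysine production by about 70%. Saccharopine dehydrogenase oxidises one NADH for each lysine it uses, and because it is in excess, the fall in absorbance tracks the decarboxylase. The compound wells show only 30% of the fall seen with vehicle, and neither compound absorbance nor inhibition of the coupling enzyme explains the difference.

That calculation assumes absorbance is proportional to NADH, and 600 µM sounds high enough to saturate a reader. If the top of the scale were flattened, the first portion of NADH consumed would barely register. The compound wells would then sit too close to the no-enzyme control, and we would overestimate inhibition.

Whether this happens depends on the actual absorbance. With an extinction coefficient of 6,220 per molar per centimetre, 600 µM NADH gives about 3.7 in a 1 cm cuvette, which would be troublesome. However, 50 µl in a standard 384-well plate is only roughly 0.45 to 0.5 cm deep, so the highest reading should be around 1.7 to 1.9, plus a little background from the plate. Adding a stop solution would hardly alter that, since the longer light path offsets the dilution. This is within the working range of a reader such as the EnVision, and every well that consumes NADH reads lower still. Slight curvature near the top might shift the estimate by a few percentage points, but it could not make an inactive compound look strongly inhibitory.

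The straightforward reading therefore holds. At 40 µM, the compound inhibits the purified decarboxylase, reducing the lysine made over 18 minutes by about 70%, to roughly 30% of the vehicle control.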